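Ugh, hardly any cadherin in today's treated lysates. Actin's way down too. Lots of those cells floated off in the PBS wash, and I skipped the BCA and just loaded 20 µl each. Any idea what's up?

You most likely just loaded much less protein. The treated cells went down the drain with the PBS, so 20 µl held fewer cells' worth, and actin dropped along with cadherin. This blot can't tell you yet whether cadherin itself changed.

Run a BCA on the leftover lysates and Ponceau stain the membrane. Low concentrations and faint treated lanes would confirm it. Then rerun with equal protein, ideally 10 to 20 µg, matching everything to the weakest sample. If they're already in sample buffer with reducing agent, a standard BCA won't work, so estimate the loading from a Coomassie gel. Including half and quarter loads of the control will show whether cadherin has fallen more than dilution explains.

The floating matters too. If the controls stayed put, the treatment is probably killing the cells or loosening their attachment. Cadherins and actin can both be cleaved during apoptosis, so if the bands stay low at equal loading, probe for cleaved PARP or caspase-3. Trypan blue on the floaters next time will show whether they're mostly dead or just detached. If controls lifted as well, suspect the wash, since calcium-free PBS weakens adhesion.

For the repeat, look at the cells before touching them, then collect the medium and washes and spin at 300 g for five minutes. Wash gently with cold PBS containing calcium and magnesium, and scrape into a smaller volume of RIPA with protease inhibitors, about 80 to 100 µl per well of a six-well plate. Avoid trypsin, which can clip cadherin. Pool the rinsed floaters with the attached cells for the whole population, or run them separately to see whether the loss is confined to detached cells. Normalise to total protein, as the treatment may affect actin.

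If most cells are still lifting, use a lower dose or an earlier harvest alongside a vehicle control. A cadherin drop that comes before detachment is much more convincing as an effect of the treatment.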